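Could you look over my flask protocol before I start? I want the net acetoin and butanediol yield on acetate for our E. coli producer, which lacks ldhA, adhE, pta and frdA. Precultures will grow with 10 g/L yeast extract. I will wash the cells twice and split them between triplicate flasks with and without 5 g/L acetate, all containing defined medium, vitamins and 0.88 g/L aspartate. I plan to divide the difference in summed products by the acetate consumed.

Your protocol is sound. Yeast extract causes trouble when it is in the production medium, where this strain makes nearly all its diols from the extract and acetate contributes hardly anything. Yours is confined to the preculture and is washed away. Any traces, along with reserves inside the cells, enter both sets of flasks equally and are covered by your subtraction.

Inoculate every flask from the same washed suspension at the same density. Take samples at the start and at harvest, and measure acetate, acetoin and 2,3-butanediol. Add the two products for each flask, subtract the mean of the acetate-free set from the mean of the acetate set, and divide by the mean acetate consumed. Report the spread among replicates and the aspartate dose with that figure.

A net titer near a quarter of a gram per liter is normal. Some product will also appear without acetate, approaching a third of the total, and that does not mean the washing failed. Keep your rich precultures and run the protocol as written.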